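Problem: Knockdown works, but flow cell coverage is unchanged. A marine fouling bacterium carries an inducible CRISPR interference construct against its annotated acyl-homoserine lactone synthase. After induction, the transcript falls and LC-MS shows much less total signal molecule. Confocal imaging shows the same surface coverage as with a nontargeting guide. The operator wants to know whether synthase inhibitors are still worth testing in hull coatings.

Possible cause: The guide silences the main producer, while another synthase controls attachment. Depletion proves only that the silenced copy feeds the bulk pool. Polyphosphate kinases in Acinetobacter baumannii behave this way, with PPK1B sustaining the pool and PPK1A supporting biofilm.

Remedy: Search the genome by protein similarity for paralogs, and list unrelated families that make these signals. Silence each copy separately in cultures of matched history, recording both signal and coverage. Image every verified knockdown, even when its LC-MS total is normal. If none reduces coverage, silence them together.

Next, expose all strains to vehicle or an inhibitor verified against each purified synthase, at a dose that leaves growth intact. Run a two-way ANOVA with guide, treatment and their interaction, followed by Tukey comparisons. Look for a knockdown that matches the treated control and responds no further, above the imaging floor. A remaining response suggests incomplete silencing or another target.

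Limits: This explanation recedes if only one synthase exists. Findings vary between labs, so verify it with an independent guide.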